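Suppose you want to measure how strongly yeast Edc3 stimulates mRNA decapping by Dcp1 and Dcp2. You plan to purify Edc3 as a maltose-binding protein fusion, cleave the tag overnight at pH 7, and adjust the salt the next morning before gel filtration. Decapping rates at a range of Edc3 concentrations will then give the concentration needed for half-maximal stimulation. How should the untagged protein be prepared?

The activation curve depends on how much Edc3 is soluble and active. Untagged Edc3 can condense below one micromolar, and its condensates resist NaCl and glycerol, although some untested dose might work. Arginine disrupts them, and it takes less at one hour than at 24 hours. Adjusting the salt next morning therefore risks losing protein and makes rescue harder.

Begin with a small cleavage, and watch for droplets. About one hour after they form, treat aliquots with buffer, NaCl, glycerol or a series of arginine concentrations, matching pH and protein concentration. Repeat at 24 hours to learn the cost of waiting. Image and centrifuge each aliquot, run the supernatant on a gel, and assay its stimulation of decapping, since a clear solution need not contain active protein. Give never-condensed protein, such as soluble uncleaved fusion, the same additives to reveal assay inhibition.

Use salt or glycerol if either recovers activity. Otherwise, take the lowest arginine concentration that does, confirm the yield on scaling up, and treat the batch on the day it condenses.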